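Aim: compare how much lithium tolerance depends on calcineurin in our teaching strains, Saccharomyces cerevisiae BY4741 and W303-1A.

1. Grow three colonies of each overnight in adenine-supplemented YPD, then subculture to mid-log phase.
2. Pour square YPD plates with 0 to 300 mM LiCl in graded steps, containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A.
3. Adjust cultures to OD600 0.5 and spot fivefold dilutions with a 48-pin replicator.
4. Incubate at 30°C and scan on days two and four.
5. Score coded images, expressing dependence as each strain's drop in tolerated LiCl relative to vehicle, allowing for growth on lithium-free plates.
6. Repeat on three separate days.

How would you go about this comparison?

These strains differ in more than their use of calcineurin, so I want to see which differences survive comparing each with its own vehicle plates. Their baseline lithium tolerance may differ through the ENA pump locus and other background variation. The graded series measures each baseline separately, though, and variation in calcineurin-regulated pumps is part of the biology being compared. The same scores will show both absolute and proportional drops.

Auxotrophy is a more specific worry. W303-1A is trp1 whereas BY4741 makes its own tryptophan, and FK506 can impair amino acid uptake independently of calcineurin. That could exaggerate dependence in W303-1A. However, 1 µg/mL is low for that effect, YPD is rich, and the lithium-free drug plates would expose ordinary toxicity. An effect appearing only with lithium would escape that correction, but cyclosporin A provides an independent check because it acts through cyclophilin rather than FKBP12. Added adenine deals with the ade2 mutation in W303-1A.

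Could unequal drug uptake or efflux leave more calcineurin active in one strain? It could, but both doses are conventional ones for strong inhibition in yeast, and two chemically different drugs are unlikely to give the same shortfall. Deleting CNB1 in both backgrounds would be a useful follow-up if they disagreed, but I don't see it as a prerequisite.

Equal optical density may also mean somewhat different cell numbers, yet each strain carries that offset onto both vehicle and drug plates, and it should be small beside fivefold dilutions. The day-four scan helps distinguish slow growth from failure to grow. Using glucose also avoids the particular lithium toxicity seen on galactose.

I would go ahead as planned. I'm reasonably confident that a strain difference seen with both inhibitors would reflect different dependence on calcineurin, with only a small risk of a shared drug artefact.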